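How often does "in" really mean "near"? Two things I've been reading make me wonder. Phytoplankton grown with selenite keep some on their outsides even after a saline wash. When the cells are extracted, that coating joins the internal pool, and the cells appear to contain more selenite than they do.

The other concerns epithelial cultures given a reporter from above. Loose cells perched on the layer can express it, and unless someone inspects side views, they're tallied as successful delivery to the layer itself. Both methods lump a target together with whatever touches it.

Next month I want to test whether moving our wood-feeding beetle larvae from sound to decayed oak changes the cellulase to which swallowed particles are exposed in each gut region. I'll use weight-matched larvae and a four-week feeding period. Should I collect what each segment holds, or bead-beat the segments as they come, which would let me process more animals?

Bead-beating would do the same lumping. My target is the lumen, and the gut wall is my selenite coating or perched cell. Its enzymes probably never contact the particles. I couldn't have guessed the scale, but in one beetle the tissue retains about four fifths of midgut cellulase, enough to make the midgut outrank a hindgut with more active contents. A dietary response confined to the wall could therefore look like a change in how the wood is treated. Whether diet does that, I don't know.

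I'll collect the contents and assay the walls separately on both diets. I mustn't discard washings as the algal workers do, since mine hold the answer. Each segment will be slit in 100 µL of cold, pH-matched buffer, with the peritrophic membrane opened and the epithelium left unscraped. After disruption, I'll add supernatant activity to that extracted from the particles, and compare diets on luminal activity per gram of larva.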